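Anyone mixing several plasmids for transfection would expect a cell that expresses one to express them all. Many don't, for unknown reasons, so a single marker overcounts the fully expressing cells. Each plasmid needs a readout of its own.

Fly researchers similarly expect the repressor GAL80 to work wherever its promoter is reportedly active. Some neurons escape, probably by making too little, and go on expressing the transgene. Both expectations substitute presumed coverage for a cell-by-cell measurement.

Exercise.

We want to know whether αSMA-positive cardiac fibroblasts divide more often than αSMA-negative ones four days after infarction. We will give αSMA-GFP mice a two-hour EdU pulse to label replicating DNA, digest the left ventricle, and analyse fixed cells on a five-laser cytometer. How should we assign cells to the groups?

Solution. Assigning them by GFP would presume that two separate genes show up in the same cells at once. The reporter matches the single plasmid marker, and dark myofibroblasts match the escaping neurons. If myofibroblasts divide faster, these would raise the control rate and understate the difference.

On day 4, GFP misses about 80% of αSMA-positive cells, probably by lagging, although nearly 90% of green cells are genuine. Agreement exceeds 90% both ways at day 10, but that would answer another question. Since the cells are being fixed anyway, add αSMA antibody and set its threshold with a fluorescence-minus-one control. Exclude immune, endothelial and mural cells, then compare EdU between antibody-positive and antibody-negative fibroblasts, leaving green cells out of the latter.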